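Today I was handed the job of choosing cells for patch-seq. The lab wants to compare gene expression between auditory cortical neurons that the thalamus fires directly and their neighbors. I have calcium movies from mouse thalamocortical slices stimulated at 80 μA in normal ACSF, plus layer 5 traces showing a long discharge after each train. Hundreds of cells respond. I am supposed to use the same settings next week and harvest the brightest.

The expression comparison depends on my labels being right. Those discharges look like UP states, so most bright cells are probably fired by other cortical cells, and imaging is too slow to tell which. Could I just stimulate less? Bursts often start before direct spiking does, so I would lose my targets too. That ordering has limited support, and I will check it across currents.

I need strong input with a quiet network. I will find a current where four pulses at 40 Hz consistently trigger UP states, then wash in 4 mM CaCl₂ and 4.2 mM MgCl₂ ACSF without phosphate or sulfate. Bursts must vanish while the early field potential holds. If they survive, I will step down and retest both baths.

In high divalents, I will average nine or more burst-free trials and shortlist cells exceeding three baseline standard deviations over about 130 ms. Before harvesting, I want latency under 10 ms and jitter under 1 ms. I also need washout recovery and a CNQX/APV check for antidromic firing. Silent neighbors remain uncertain, since high divalents raise threshold.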